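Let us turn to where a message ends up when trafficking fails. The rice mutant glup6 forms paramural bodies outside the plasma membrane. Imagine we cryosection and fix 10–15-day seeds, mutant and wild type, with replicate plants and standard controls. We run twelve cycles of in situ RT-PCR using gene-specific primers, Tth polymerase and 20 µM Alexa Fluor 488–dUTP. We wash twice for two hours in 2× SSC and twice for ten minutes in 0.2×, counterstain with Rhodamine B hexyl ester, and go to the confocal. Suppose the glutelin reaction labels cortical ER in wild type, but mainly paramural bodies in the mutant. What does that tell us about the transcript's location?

The signal here is retained fluorescent nucleotide, so the first question is whether paramural bodies could simply hold unincorporated dye. They are dense accumulations of protein, membrane and wall material, and wild type offers no equivalent structure for comparison. However, Alexa 488–dUTP is small, hydrophilic and negatively charged, and more than four hours of washing should clear it from a section. To explain your image, binding would have to survive those washes and outshine the amplified product. It would also appear in mutant sections run without primers or polymerase, which your standard controls should cover. Nor would sticking alone explain the loss of cortical ER signal.

Amplified product could also drift and lodge in the bodies. Fixation and only twelve cycles limit this, and the retained ER pattern in wild type shows that the method preserves location at the scale you need. Wholesale movement only in the mutant is unlikely.

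With those controls clean, the straightforward reading stands: glutelin mRNA is mislocalised in glup6, with much of the detectable transcript in paramural bodies outside the plasma membrane instead of at its normal cortical ER site. This indicates that the trafficking function lost in the mutant is needed, directly or indirectly, for correct localisation of the message. The images do not give an exact fraction, or show how the RNA got there or whether it is intact and translatable.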